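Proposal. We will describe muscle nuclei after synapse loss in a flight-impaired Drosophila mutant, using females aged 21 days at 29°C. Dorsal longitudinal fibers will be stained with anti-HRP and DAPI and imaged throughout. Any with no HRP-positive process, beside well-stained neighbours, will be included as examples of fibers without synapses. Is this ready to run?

Review. Judging function from appearance usually errs towards optimism, as when a neatly folded, heat-stable protein proves unable to bind its target. Here too, aging mutants often keep or extend their HRP-labelled arbors while boutons lose Synapsin and dPak, so some well-covered fibers may have deteriorated synapses.

That could mislead you only if you called those fibers healthy or estimated how common failure is. You do neither. You accept only fibers with no neuronal membrane, and these cannot have a nerve terminal. A failing arbor merely keeps a fiber out of your collection.

Proceed as proposed, selecting nerve-free fibers by HRP and describing their nuclei.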